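Where does the missing material go when a sample is cleaned? When bacterial surfactants are extracted at the wrong acidity, a layer forms between water and solvent. Product is probably trapped there by proteins, so the collected solvent understates what the culture made.

Soil minerals separated in a dense salt solution are often rinsed afterwards. The rinses remove organic carbon too, probably by dispersing particles and dissolving organic matter, and soils lose unequal amounts. Both procedures leave part of the target in something nobody measures.

**Exercise.**

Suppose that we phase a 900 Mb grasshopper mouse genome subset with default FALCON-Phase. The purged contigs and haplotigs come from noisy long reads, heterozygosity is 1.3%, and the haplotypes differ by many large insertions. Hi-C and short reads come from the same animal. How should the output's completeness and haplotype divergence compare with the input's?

**Solution.** Sequence must pass a selective step, so expect less of it, with the survivors unrepresentative. Alignment does the collecting, and unmatched haplotig ends correspond to the middle layer or rinse water. Both completeness and divergence should fall, and genes may seem absent.

FALCON-Phase retains only aligned spans, which can cost tens of megabases in a whole genome. Edit placement to give each placed haplotig a start of zero and an end equal to its length. Compare read k-mers before and after with Merqury, expecting little extra loss. Measure divergence from unzip-style haplotigs against the phased primary, since pseudohaplotypes copy primary sequence into gaps.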